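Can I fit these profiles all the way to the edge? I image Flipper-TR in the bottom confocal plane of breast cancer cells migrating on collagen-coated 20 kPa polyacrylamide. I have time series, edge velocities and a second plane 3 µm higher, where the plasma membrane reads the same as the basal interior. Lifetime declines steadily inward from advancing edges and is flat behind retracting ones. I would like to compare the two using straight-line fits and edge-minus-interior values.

Yes, go ahead with both.

The time to worry is when cells sit on glass or PDMS. There, adhered membrane reads about 0.25 ns shorter than free membrane. Since the slice catches free membrane at the outline, every edge gains a 1–2 µm rim unrelated to protrusion.

Your cells are on polyacrylamide, where that difference has not been evident between 0.1 and 50 kPa, and your upper plane confirms its absence in your own sample. Mixing two membranes with the same lifetime cannot create a rim. Your flat retracting profiles agree, so you have no reason to trim the edge or subtract a rim baseline.

Group sectors by velocity, using ±0.2 µm/min as thresholds. Bin lifetime by distance and fit from the outline inward. Put the interior reference about 10 µm in, if the cells allow, so that it is not partway down the slope. Then compare the classes across cells.

Stiffer gels can support lateral gradients, so your pattern is plausible. Keep the results in nanoseconds unless you have a tension calibration for this line.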